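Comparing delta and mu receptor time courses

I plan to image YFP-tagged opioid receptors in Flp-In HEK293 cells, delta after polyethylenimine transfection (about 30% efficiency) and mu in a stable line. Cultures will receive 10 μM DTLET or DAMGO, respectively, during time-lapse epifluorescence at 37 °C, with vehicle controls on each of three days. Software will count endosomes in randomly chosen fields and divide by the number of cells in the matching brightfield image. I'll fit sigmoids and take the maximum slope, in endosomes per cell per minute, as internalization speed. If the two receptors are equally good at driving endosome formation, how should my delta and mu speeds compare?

The measured speed depends on which cells contribute to each part of the ratio. Endosomes are visible only in cells expressing a YFP-tagged receptor, whereas brightfield counts every cell. In the stable mu line, nearly all counted cells can contribute endosomes. In the delta cultures, only about 30% can, and randomly chosen fields preserve that dilution.

Suppose each expressing cell forms 10 endosomes per minute at its fastest. A field of 100 mu cells gives 1,000 per minute, or 10 per counted cell. A field of 100 cells in the delta culture gives 300 per minute, or 3 per counted cell. Fitting a sigmoid does not remove this factor, because scaling the curve by 0.3 scales both its plateau and its maximum slope by 0.3. Vehicle subtraction does not remove it either, and it will recur on each day.

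Expression per positive cell is a separate concern. Transient transfection often gives higher and more variable receptor levels, which could make endosomes easier to detect, but could also raise background or saturate the internalization machinery. Cancelling the dilution would require about 3.3 times as many detected endosomes per minute in each positive delta cell. Some shift is plausible, but its direction is uncertain and there is no reason to expect that much compensation.

With equally effective receptors, the delta speed should therefore come out at roughly 0.3 times the mu speed, making mu appear about three times faster. The remedy is to divide by the number of YFP-positive cells in each field, identified before adding agonist, and to compare cells with similar starting membrane fluorescence. The speeds should then be about equal. Time to half-maximum provides a useful check because it is unaffected by the dilution, and matched stable Flp-In lines would give the cleanest comparison.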